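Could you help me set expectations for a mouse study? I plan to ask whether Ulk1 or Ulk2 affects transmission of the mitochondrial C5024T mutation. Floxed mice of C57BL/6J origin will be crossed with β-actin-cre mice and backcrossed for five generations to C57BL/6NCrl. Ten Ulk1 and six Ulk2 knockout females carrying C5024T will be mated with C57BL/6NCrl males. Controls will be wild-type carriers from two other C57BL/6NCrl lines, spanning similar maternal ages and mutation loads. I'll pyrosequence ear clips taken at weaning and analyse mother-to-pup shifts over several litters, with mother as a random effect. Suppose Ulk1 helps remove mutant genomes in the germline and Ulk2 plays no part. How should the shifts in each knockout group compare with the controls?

The shift in each pup reflects random segregation through the germline bottleneck plus any selection against C5024T. Segregation produces wide scatter in both directions, whereas selection pulls the average down, particularly for mothers with high loads. Removing a gene that contributes to selection should weaken that downward pull.

One concern is that the controls come from other lines, so genetic background could be mistaken for a knockout effect. Five backcrosses leave roughly 3% of the unlinked donor genome, plus a segment around the targeted gene, and the two substrains are already very closely related. Their best-known mitochondrial difference, the C57BL/6J Nnt deletion, is linked to neither Ulk gene and is unlikely to persist, especially in homozygous form. A remaining variant would need a substantial effect on mtDNA transmission to alter the comparison, which is improbable.

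Another concern is that Ulk2 might compensate for Ulk1, since they overlap in many tissues. Under the stated assumption that Ulk2 plays no part, however, it cannot mask the loss. Other removal pathways could still limit the size of the effect. Finally, shifts depend on maternal load and age, but the controls span similar ranges, so little bias should arise there.

Pups of Ulk1 knockout mothers should therefore show a higher mean shift than controls, meaning less negative, near zero or somewhat positive, with the clearest separation among high-load mothers. Individual values will overlap extensively, and loads need not exceed the usual ceiling of about 80%. Pups of Ulk2 knockout mothers should resemble the controls, including any downward shift at high maternal loads, although six mothers will give a fairly wide interval around that estimate.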